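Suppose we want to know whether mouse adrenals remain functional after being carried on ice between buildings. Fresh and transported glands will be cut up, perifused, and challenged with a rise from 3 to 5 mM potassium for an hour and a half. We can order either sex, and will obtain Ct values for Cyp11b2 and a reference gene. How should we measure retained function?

Start with amplification. Each cycle roughly doubles the product, so ΔCt = Ct(Cyp11b2) − Ct(reference) falls by one when relative transcript abundance doubles.

Let an animal's resting abundance be B, and let potassium multiply it by F. A gland kept at 3 mM reports B, while the opposite gland at 5 mM reports B × F. Taking their ratio cancels that animal's baseline:

ΔΔCt = ΔCt(5 mM) − ΔCt(3 mM), and F = 2^(−ΔΔCt).

Lost function moves F toward 1, so it is visible only if healthy tissue starts above 1. In female mouse fragments, F is about 2. In male fragments, it is indistinguishable from 1 at this concentration, for unknown reasons. Ordering males would therefore make healthy and damaged glands look equally unresponsive. An even mixture of sexes would shrink the average shift from about one cycle to about half a cycle, so any males need separate analysis.

The design follows. Order females and first establish that their fresh gland pairs show induction, troubleshooting if they don't. Then compare F between fresh and transported female pairs.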